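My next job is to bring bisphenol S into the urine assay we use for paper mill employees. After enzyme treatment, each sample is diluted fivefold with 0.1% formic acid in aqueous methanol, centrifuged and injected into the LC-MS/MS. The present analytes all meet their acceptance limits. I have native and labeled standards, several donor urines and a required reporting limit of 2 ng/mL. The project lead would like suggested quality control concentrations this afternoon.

A new phenol makes me think about extraction losses. Oasis HLB, washed with acid and eluted with ethyl acetate, can lose nearly all of some phenolic or acidic compounds while the rest of a panel looks fine. Bond Elut Plexa may recover those and lose polar neutrals instead. With a cartridge method, I would compare sorbents before picking any concentrations.

Our samples, though, are only diluted, spun and injected. They never touch an extraction sorbent, so that loss cannot occur and there is nothing to compare. I can set this up in the ordinary way.

I will propose 2 ng/mL to test the reporting limit, with routine controls at 6, 40 and 150 ng/mL on a curve running to 200 ng/mL. The labeled standard goes in at the start. I will screen the donor urines for background bisphenol S, then check accuracy and precision at the low end. As usual, I will compare the spike response in dilute and concentrated urines with that in solvent to assess suppression. The proposal can go out today.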